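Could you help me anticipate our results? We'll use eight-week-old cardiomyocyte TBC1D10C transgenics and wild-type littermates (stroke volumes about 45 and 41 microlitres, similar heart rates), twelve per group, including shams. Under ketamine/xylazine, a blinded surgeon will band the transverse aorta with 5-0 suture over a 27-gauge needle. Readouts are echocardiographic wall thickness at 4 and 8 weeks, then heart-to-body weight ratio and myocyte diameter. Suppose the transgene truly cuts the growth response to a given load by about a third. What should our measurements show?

A fixed 27-gauge constriction standardises the opening, but the load also depends on flow through it. At similar heart rates, the transgenics have about 10% more flow. Since the gradient scales roughly with flow squared, theirs could be about 20% higher, provided that the stroke volume difference persists after banding.

Cancelling a one-third reduction in growth would require about 50% more added load. Assuming roughly proportional growth, two-thirds of the response multiplied by 1.1–1.2 times the load gives about 73–80% of wild-type growth. The flow difference could therefore dilute the protection but is unlikely to erase it. Doppler velocity across the band would show how closely the loads match.

Both banded groups should hypertrophy relative to their shams, with the transgenics gaining roughly a fifth to a third less. For illustration, if wild-type heart-to-body weight ratio rises by 60%, the transgenic ratio should rise by about 40–48%. Wall thickening should be blunted at 4 weeks and probably more clearly at 8, and myocyte diameter should follow. The absolute differences in these linear measurements will be modest, so the informative comparison is each genotype's increase over its own shams.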